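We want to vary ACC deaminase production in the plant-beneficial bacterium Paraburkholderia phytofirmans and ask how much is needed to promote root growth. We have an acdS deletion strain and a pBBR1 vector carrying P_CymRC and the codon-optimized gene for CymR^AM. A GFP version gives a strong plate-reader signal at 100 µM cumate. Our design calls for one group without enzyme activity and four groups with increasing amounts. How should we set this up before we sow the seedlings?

Change the repressor before cloning acdS. CymR^AM looks like the natural partner for your promoter, but its S110G and A171V substitutions weaken the off state and compress induction toward low doses on pBBR1 in E. coli and Burkholderia. Your zero group could make enzyme, while several induced groups could make nearly identical amounts.

1. Restore both serine 110 and alanine 171, and confirm them by sequencing. Retain P_CymRC and the rest of the engineered cassette, including the optimized codons. This version is called CymR^GV, although it encodes the wild-type residues.

2. Put GFP under this hybrid, your present circuit and the canonical cumate circuit on the same backbone. Expect the hybrid to be tightest, but verify that in your strain, because the evidence covers only one backbone and two species. If the order differs, swap the residues in both directions to separate protein effects from cassette effects.

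3. Test solvent alone and roughly 3 to 200 µM cumate, going higher if output keeps rising. That starting range comes from E. coli. Check whether your host degrades cumate, which would require separate validation.

4. Compute (fluorescence − blank fluorescence)/(OD600 − blank OD600). Assess background, maximum and graded range individually, then select four well-separated outputs.

5. Insert acdS and examine the uninduced, complemented deletion strain by western blot. Follow with a sensitive deaminase assay against the deletion strain carrying an empty circuit. Product can form even when no band appears. If that activity spoils your zero group, try single-copy integration and assay again.

6. In the seedling experiment, include bacteria with the empty circuit and bacteria with the bare backbone, each with and without cumate. CymR itself can shift the Burkholderia proteome, an effect cumate largely reverses, so uninduced bacteria alone are an insufficient control.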